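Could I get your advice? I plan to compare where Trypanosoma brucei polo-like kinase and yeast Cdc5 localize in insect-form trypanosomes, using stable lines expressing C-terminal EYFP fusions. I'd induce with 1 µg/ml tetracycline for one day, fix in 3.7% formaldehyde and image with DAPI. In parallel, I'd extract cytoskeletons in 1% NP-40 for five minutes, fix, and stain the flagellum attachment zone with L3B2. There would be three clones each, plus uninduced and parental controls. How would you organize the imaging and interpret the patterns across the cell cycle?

I'd sort cells by cell-cycle stage, then compare the two proteins within each stage, using whole cells for overall distribution and cytoskeletons for stable attachment. Your design suits that well.

DAPI gives you the order through kinetoplast and nucleus counts: 1K1N, 1K1N with an elongated kinetoplast, 2K1N and 2K2N. I'd score roughly 200 cells per clone, blinded, topping up the rarer stages. Keep exposures fixed, set background from the parental and uninduced cells, and treat clones as replicates.

For the trypanosome kinase, I'd expect little signal early in G1, then a focus near the basal body and bilobe, followed by one travelling forward with the tip of the new attachment zone and fading late in division. L3B2 lets you place that focus against the old and new filaments. If Cdc5 follows the same route, it probably recognizes conserved docking sites. If it is diffuse or nuclear, it doesn't share that targeting in these cells. Signal lost in NP-40 indicates a soluble or loosely bound pool, while retained signal indicates cytoskeletal association.

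Would it matter if EYFP impaired kinase activity? To mislead you, the tag would have to inactivate the enzyme, and its location would have to depend on that activity. The catalytic domain is N-terminal, at the other end of the sequence from your tag. Polo-like kinases also dock largely through binding interactions, and the untagged endogenous kinase is still there to phosphorylate docking partners and build the structures. Even a less active fusion would probably reach the same sites, so I wouldn't change a localization experiment over it.

For the figure, I'd put stages in columns and the two proteins in rows, with matching whole-cell and cytoskeleton panels, then plot the percentage showing attachment-zone signal at each stage.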